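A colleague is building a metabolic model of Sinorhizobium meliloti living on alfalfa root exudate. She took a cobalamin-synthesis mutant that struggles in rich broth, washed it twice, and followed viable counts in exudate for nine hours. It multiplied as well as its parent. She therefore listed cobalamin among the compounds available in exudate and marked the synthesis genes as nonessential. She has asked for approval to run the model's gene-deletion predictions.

The predictions should wait, because these counts do not establish that exudate contains cobalamin. Washed cells retain their internal cofactor and share it among their descendants. Even a fourfold surplus pays for two doublings. The mutant's trouble in broth is no safeguard, since an amount inadequate there may suffice in exudate. A false supply entered in the model would distort every prediction that depends on it.

She should first establish the requirement in defined medium and select a cobalamin concentration that caps yield while leaving cells viable. Mutant and parent grown at that concentration should then be retested beside counterparts grown with plenty, which controls for the change of medium. Each inoculum needs plain exudate and exudate with an independently calibrated rescue dose, followed over many generations.

A rescuable defect unique to the depleted mutant argues for making synthesis required in the model. Continued parity with the parent supports a nonessential step, although supply must still be distinguished from cobalamin-independent growth. Evidence for such masking comes from a different organism and cofactor, so the entry should read "unresolved" until she has checked.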